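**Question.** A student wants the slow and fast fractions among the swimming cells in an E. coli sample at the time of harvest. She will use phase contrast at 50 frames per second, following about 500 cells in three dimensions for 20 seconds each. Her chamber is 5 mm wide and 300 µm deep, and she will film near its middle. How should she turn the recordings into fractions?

**Model answer.** Assigning each individual one number is risky when the apparatus itself holds individuals in a quiet state for much of the observation, since they are then counted as naturally sluggish. In cell-sized traps, capable swimmers enter prolonged slow spells, and sliding windows are needed to distinguish them from cells that stay slow.

That artefact belongs to tight confinement. These cells are roughly a hundred micrometres from the nearest surface, so it cannot arise, and ordinary tumbles are brief enough to average out over a track.

She should therefore use the standard analysis. She calculates one mean speed per track and plots the histogram. If it has two modes, she fits two Gaussians and reports their weights as the slow and fast fractions at harvest. Otherwise, she reports the continuous distribution.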